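Give a mouse twenty marbles and she may bury half. A nursing mother with her pups buries almost none, so a drug test designed around ordinary mice has no decrease left to detect.

Similarly, a faster fluorescent indicator of neural activity can give smaller peaks than its predecessor, probably in part because they fall between imaging frames. Judged by the old norms, healthy animals seem impaired. Both expectations carry over a property of the group that supplied them.

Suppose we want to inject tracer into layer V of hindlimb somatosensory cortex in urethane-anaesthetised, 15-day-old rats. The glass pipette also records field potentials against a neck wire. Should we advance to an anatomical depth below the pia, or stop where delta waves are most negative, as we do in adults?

The electrical rule comes from another population, and so assumes that population's physiology. Adults correspond to the ordinary mice and the old indicator, and synaptic currents are what has changed. Following the rule would put tracer in layer VI, whose connections we would credit to layer V.

Use anatomical depth. At days 14–16, layer thickness is nearly adult, but middle-layer currents are immature. Delta waves reverse gradually at 750–900 µm and are most negative in layer VI, whereas adult waves reverse near 400 µm and peak in V. Take the target from age-matched sections without scaling for brain size, and confirm each injection histologically, dividing section depths by the linear shrinkage factor.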